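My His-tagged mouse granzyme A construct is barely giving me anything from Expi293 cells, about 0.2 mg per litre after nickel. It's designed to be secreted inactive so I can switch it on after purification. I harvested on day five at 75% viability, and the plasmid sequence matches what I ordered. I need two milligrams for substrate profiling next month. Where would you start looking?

I'd first find out whether the protein is being lost at the nickel step, because Expi293 medium can strip ordinary nickel resin. Run an anti-His blot of equivalent fractions of cells, medium, flow-through and eluate, with a known amount of tagged standard.

If it's in the flow-through, dialyse the medium into 20 mM Tris, 300 mM NaCl and 10 mM imidazole at pH 8, or use a resistant resin such as Ni Sepharose excel.

If it's with the cells, wash some with 0.5 M NaCl and blot the wash. Granzyme A is very basic and can stick to cell surfaces, so a salt wash at harvest may recover it. Protein that stays inside suggests poor folding or secretion, so try another signal peptide and 32°C from the day after transfection.

If there's little anywhere, check transfection with a secreted control. Your viability isn't alarming for day five, but test the unactivated eluate with BLT substrate against a mock purification. Activity would suggest premature activation, so check that the predicted signal cleavage leaves your propeptide intact. If an active-site mutant expresses much better, redesign that junction.

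If expression stays low and your construct lacks trypsinogen's acidic enterokinase segment (DDDDK), try adding it just upstream of your activation site. It can improve the yield of related zymogens, though it may not for granzyme A, so run both versions side by side.

Test fixes in 30 mL cultures, harvesting on days three to five. Aim for 3 to 4 mg to cover activation losses. That's 15 to 20 litres at present, so line up outsourced expression as a fallback now.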